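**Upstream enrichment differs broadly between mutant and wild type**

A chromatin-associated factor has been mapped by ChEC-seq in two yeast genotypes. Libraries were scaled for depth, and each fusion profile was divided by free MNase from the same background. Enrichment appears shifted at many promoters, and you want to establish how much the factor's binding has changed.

**Possible cause:** The mutation may have altered the abundance or cleavage of free MNase. Depth scaling can leave this effect in place, and a control that doubles looks like binding that halves.

**Diagnosis:** Examine fusion and control proteins on a western blot, and compare the scaled control profiles. Apply the remedy if either varies with genotype.

**Remedy:** Replace the external denominator with accessible, unbound DNA digested in the same sample.

1. Measure U in the strand-aware 500 bp upstream of each transcription start site, and T in the 500 bp centered on the corresponding end site.
2. Average reproducible replicates in counts per million, omitting unreliable low T values.
3. Take log2(U/T) and compare genotypes over predefined gene sets.
4. Score free MNase identically, solely as a negative control. An equally large shift there prevents a binding interpretation.

**Limits:** Avoid this remedy when the factor occupies gene ends or the mutation selectively changes their accessibility. Reduced fusion abundance still confounds losses. Benchmarking is lacking, so confirm by ChIP or by rapid depletion that preserves fusion levels.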